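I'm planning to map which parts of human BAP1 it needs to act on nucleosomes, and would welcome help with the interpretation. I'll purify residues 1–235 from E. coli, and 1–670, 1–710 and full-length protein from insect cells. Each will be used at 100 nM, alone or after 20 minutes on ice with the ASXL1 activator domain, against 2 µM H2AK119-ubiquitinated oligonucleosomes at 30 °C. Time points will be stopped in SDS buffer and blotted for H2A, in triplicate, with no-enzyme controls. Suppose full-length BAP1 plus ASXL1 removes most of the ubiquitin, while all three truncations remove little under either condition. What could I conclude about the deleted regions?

Let's draw the constructs against the 729-residue protein. The catalytic domain sits at the front, the ASXL1-binding helical region runs from roughly 640 to 710, and a short basic tail follows.

Could truncation simply have damaged the enzyme? We'd need nearly all its activity to be lost. That is conceivable for 1–235, which ends near the domain boundary and comes from a different host. It is unlikely for 1–710, which retains the catalytic and ASXL1-binding regions, loses only a flexible tail, and is made like the full-length protein. Similar activity on ubiquitin-AMC, with and without ASXL1, would confirm this.

We should also notice that the deletions are nested. All three lack the tail, so its loss alone could explain every failure. The shorter two probably also lose ASXL1 activation, but this assay cannot separate those defects.

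So we can conclude that residues 711–729 are needed for efficient nucleosomal H2A deubiquitination by BAP1–ASXL1, and that the catalytic domain alone is insufficient. The likeliest explanation is that the basic tail helps engage the nucleosome, although calling that role nucleosome-specific needs the small-substrate comparison. We cannot assign separate requirements to 236–710 without internal deletions that keep the tail.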